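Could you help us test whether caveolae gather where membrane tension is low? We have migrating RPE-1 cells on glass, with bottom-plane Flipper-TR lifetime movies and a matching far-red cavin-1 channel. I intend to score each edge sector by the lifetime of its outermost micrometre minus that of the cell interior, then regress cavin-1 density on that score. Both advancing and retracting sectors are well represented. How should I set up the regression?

Fix the score first, because it makes even retracting edges look tense. Glass-adhered membrane reads roughly 0.25 ns below free membrane, which enters your slice at the outline and produces an actin-independent rim 1–2 µm wide.

Profile each sector to at least 10 µm inward. Subtract, distance by distance, the profile of shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Lacking those, exclude the outer 2 µm. Regress cavin-1 density on slope and absolute lifetime beyond the rim, where protrusive tension shows as a long, roughly linear decline.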